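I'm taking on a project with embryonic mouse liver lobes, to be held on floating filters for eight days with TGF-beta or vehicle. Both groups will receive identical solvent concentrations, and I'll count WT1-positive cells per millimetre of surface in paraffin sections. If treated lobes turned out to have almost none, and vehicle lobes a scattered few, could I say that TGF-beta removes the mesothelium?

People will ask about solvent toxicity, but matching the solvent takes care of that comparison.

I'm more troubled that a protein's presence is standing in for a cell's presence, well away from the conditions in which the two were linked. Prolonged culture can separate them. Once it has, differences in staining needn't be differences in cell number.

A scattered few in my vehicle lobes would already hint at this. I could be describing reduced expression of a failing marker and calling it removal of a layer.

Mouse embryonic lungs, after about a week at an air-liquid interface, don't reliably show a WT1 or ALDH1A2 outline even when untreated. It isn't known why, or whether the cells remain. I can only suspect the same of liver, but adding ALDH1A2 wouldn't be adequate insurance.

So I could claim fewer WT1-positive cells, and nothing more. Before treating anything, I'll stain independent day-eight controls beside freshly fixed liver, looking for a reproducible outline in both. If the cultures lack it, their mesothelium goes down as not assessable, and I'll need a validated earlier endpoint or lineage label to ask about loss.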